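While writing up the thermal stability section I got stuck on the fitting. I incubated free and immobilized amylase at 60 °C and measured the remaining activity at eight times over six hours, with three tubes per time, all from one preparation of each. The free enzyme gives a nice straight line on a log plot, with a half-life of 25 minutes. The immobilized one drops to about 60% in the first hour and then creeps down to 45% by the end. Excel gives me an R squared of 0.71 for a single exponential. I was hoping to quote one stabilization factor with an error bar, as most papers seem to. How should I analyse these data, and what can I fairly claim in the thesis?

Your immobilized enzyme shows biphasic inactivation, so a single half-life or stabilization factor would misdescribe it. The result is still good, because it retains 45% after six hours, whereas the free enzyme's fit predicts less than 1% after three.

Fit the individual tube values, untransformed, by nonlinear regression in R, Prism or Origin. Use the sum of two exponentials, A = f exp(-k1 t) + (1 - f) exp(-k2 t), where A is the fraction of activity remaining and f is the share lost in the fast phase. Sensible starting values are 0.4 for f, 3 per hour for k1 and 0.05 per hour for k2. Also fit a version with k2 fixed at zero, which gives a decay to a plateau. Compare these with the single exponential using residual plots and AICc rather than R squared, and report 95% confidence intervals. If the interval for k2 includes zero, use the plateau model. With few points in the first hour, k1 may be poorly defined, and you should say so.

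For a headline comparison, give the residual activity at a time when both were measurable. At one hour that is about 60% against 19%. You could add the ratio of times to 50% activity, but label it as apparent, since your curve is so flat there that a small error moves the crossing a long way. A ratio based on k2 describes only the stable fraction.

Your triplicates measure scatter within one preparation, so any error bar must be described that way. If you have bench time, two more independent immobilizations, with extra points at 5, 10, 20 and 40 minutes, would strengthen the claim most. Assay the heated supernatant too, to check for release from the carrier.

You could fairly write: "In the preparation tested, free amylase decayed with a half-life of 25 minutes at 60 °C, whereas immobilized amylase showed biphasic inactivation and retained about 45% of its activity after six hours." Differently attached populations are a plausible explanation, but the curve alone cannot establish that.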